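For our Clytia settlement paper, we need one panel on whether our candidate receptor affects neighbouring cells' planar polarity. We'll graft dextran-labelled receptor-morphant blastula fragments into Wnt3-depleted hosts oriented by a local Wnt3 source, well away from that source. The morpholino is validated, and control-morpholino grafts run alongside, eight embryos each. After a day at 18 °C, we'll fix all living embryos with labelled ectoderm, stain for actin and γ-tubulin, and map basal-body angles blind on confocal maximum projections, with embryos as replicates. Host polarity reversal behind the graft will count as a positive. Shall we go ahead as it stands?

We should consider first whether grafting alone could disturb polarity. The controls share the surgery, but each graft heals differently, and with eight per group a few bad ones could land mostly among the morphants. We would keep them all, and maximum projections would hide which ones protrude.

Whether that matters can't be worked out from the design. Experimental evidence on Clytia grafts, though limited, shows that an incompletely integrated fragment can become an aboral pole and turn distant host cells without any candidate knockdown. Reversal behind the graft therefore risks being a false positive.

So we won't proceed as written. We'll score integration first, using actin stacks and side views of uncompressed embryos, and flag protrusions, rosettes and rings of elongated border cells. Flagged grafts will be reported separately by treatment, and the panel will rest on flush, unflagged ones.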